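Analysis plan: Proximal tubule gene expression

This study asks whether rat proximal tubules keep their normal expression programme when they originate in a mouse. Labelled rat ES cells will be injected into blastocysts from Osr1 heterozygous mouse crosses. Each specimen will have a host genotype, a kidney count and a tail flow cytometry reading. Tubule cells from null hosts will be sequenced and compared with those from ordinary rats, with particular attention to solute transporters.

Tubules will come from kidneys removed at E13.5 and cultured on filters for five to seven days in DMEM with 10% serum. Stage-matched rat controls will be cultured identically. Harvesting near term could yield nothing to sequence, because kidney formation requires approximately 30–40% rat cells in the tail and such embryos apparently do not persist beyond E14.5. As these limits are provisional, we will record viability and plot kidney count against tail percentage in nulls before fixing litter numbers. Absent kidneys below that range will not count as evidence against rescue.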